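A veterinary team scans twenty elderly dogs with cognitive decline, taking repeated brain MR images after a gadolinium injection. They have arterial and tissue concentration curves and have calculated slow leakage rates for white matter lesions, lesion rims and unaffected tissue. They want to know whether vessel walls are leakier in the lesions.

**Why not simply compare rates?** The rate, or Patlak slope, reflects permeability times vessel surface, so extra surface also raises it.

**What should the team report?** They should give plasma volume (vp, the intercept) and regional contrasts with and without vp as a covariate, treating regions as repeated measures within dogs. Labs disagree on whether lesion and rim vp run high or low, so both need checking.

**Would a vanishing contrast exclude leakier walls?** No. Lesions can contain fewer, wider vessels holding more plasma per unit surface, so adjustment can conceal increased permeability.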